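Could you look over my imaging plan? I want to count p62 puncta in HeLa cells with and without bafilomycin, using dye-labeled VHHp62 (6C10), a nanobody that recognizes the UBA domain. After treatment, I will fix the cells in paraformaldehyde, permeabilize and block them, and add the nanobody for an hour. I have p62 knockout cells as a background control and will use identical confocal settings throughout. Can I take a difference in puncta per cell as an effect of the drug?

A puncta count reflects the cell's own p62 only if the probe hasn't rearranged it. This nanobody breaks up purified p62 oligomers, even though it binds far from the PB1 domain that assembles them. If you were expressing it in living cells, you would need to check assembly before trusting a count.

You add it after fixation, however, when the structures are already crosslinked in place, and a disruptive binder can still stain fixed cells. Go ahead, set your threshold against the knockout, and read a reproducible difference as an effect of the treatment.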